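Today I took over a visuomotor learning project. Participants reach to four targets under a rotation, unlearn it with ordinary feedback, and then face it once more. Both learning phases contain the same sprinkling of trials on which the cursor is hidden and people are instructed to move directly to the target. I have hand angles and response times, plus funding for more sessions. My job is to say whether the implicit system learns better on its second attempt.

Each hidden-cursor angle comes from someone who was probably aiming off target a moment earlier and has just been asked to stop. If that switch sometimes fails, I am recording recalibration plus part of a strategy. Across phases, that gives Δprobe ≈ Δimplicit + λ × Δaim, with λ as the leaked fraction. A strategy takes time to discover but little time to remember, so the last term peaks exactly where I would look for savings. These files cannot tell me λ.

I'll spend the funding on sessions without switching. If we needed strategies, I would collect an aim report before every reach and subtract it from hand angle. We only need recalibration, so I'll clamp the cursor 15° off target, explain that its direction ignores the hand, and ask for straight reaches. Each exposure gets 80–100 cycles, followed by ten without feedback. I must keep the pauses before those blocks equal, as around a quarter of adaptation disappears within a minute.

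Restoring true feedback immediately would expose the drift and invite aiming. I'll reverse the clamp until the median angle holds within 5° of the target for six cycles, then run thirty or more true-feedback cycles, using one-minute breaks to look for rebound.

That washout can itself lower later adaptation by several degrees. I therefore need a group whose first exposure follows matched true-feedback practice. A continuously clamped group would only address fatigue, and washing out without feedback could leave adaptation behind.

I'll specify cycles 3–7 and the final ten beforehand, use two-sided tests, and run a cluster permutation test on the curves. Early effects will need more participants. I also want flat response times, aftereffects near late-learning levels, and no re-aiming at debriefing.

Disagreement with the old probes would suggest leakage without proving it. Some other tasks show apparently implicit savings without probes, so I'll limit my conclusion to recalibration in ours.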